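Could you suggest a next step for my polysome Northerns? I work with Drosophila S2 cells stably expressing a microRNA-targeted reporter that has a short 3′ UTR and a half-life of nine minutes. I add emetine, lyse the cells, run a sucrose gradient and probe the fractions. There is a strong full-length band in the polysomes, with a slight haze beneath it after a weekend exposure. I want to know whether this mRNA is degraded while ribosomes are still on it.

Your blot cannot settle that yet. Transcription keeps supplying intact mRNA, which swamps the intermediates. Cut off that supply briefly so that existing transcripts enter decay without being replaced.

1. Add actinomycin D to 5 µg/mL and wait one half-life, here nine minutes.
2. Leave it in, add emetine to 100 µg/mL, and harvest ten minutes later.
3. Lyse in hypotonic buffer with 0.2% Triton X-100 and run the cleared extract on a 15–40% sucrose gradient.
4. Probe the 5′ and 3′ parts of the coding region separately. Decay following behind ribosomes gives shortened polysomal species detected only by the 3′ probe.

The intact fraction remaining is roughly 2^(−t/half-life), so nine minutes costs half your signal, whereas 36 would cost about 94%. This timing has only limited, qualitative support. Try a shorter interval and emetine alone too, and keep the best ratio of fragments to full-length mRNA that leaves adequate signal.

Confirm that actinomycin D leaves the absorbance profile unchanged. A reporter with a mutated microRNA site should give far fewer fragments.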